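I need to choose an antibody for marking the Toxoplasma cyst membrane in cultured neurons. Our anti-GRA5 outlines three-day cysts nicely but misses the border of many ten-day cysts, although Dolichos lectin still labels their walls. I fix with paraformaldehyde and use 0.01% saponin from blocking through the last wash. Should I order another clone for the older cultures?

Trying another clone is the usual response, but no antibody can detect protein that has washed away. As cysts age, sustained saponin exposure can remove their peripheral GRA5. Retest your antibody after one 10-minute incubation in 0.01% saponin, with all subsequent solutions free of detergent. Expect this to leave three-day walls unlabeled by lectin, and keep sister coverslips in continuous saponin at both ages. This advice comes from fibroblast cultures, so let that pairing check it in neurons. If the older borders return, keep your antibody.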